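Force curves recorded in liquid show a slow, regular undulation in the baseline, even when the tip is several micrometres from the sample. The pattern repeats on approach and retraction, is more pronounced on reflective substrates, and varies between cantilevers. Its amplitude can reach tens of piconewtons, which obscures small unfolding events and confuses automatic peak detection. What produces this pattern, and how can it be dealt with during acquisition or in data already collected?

This is optical interference between laser light reflected from the cantilever and stray light reflected from the sample. Its period in piezo travel is about half the wavelength in the liquid, typically 250 to 330 nm, regardless of speed.

During acquisition, focus and centre the spot on the lever, moving it slightly back from the end to reduce spillover, then recalibrate. Wider, gold-coated levers and less reflective substrates help, as does a low-coherence superluminescent diode if available.

For existing data, fit a line plus a sinusoid to the event-free baseline against piezo position, and subtract it before converting to extension or detecting peaks. Fit each curve separately because the phase drifts. Alternatively, subtract the smoothed approach trace, allowing for the drag offset. Avoid high-pass filtering, which distorts real peaks.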